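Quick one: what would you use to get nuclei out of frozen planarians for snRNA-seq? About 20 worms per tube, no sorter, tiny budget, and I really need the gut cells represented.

I'd use a Dounce, mild detergent and an iodixanol cushion, which clears debris cheaply without sorting. Pilot these starting conditions on one spare tube, keeping everything cold.

1. Drop the frozen worms into 1 ml of 250 mM sucrose, 25 mM KCl, 5 mM MgCl2 and 10 mM Tris pH 7.4, with 0.1% IGEPAL, 1 mM DTT and 0.4 U/µl RNase inhibitor.

2. Give about ten loose and five to ten tight strokes, then five minutes on ice. Check that the fragments have gone, since the gut lies deep.

3. Filter at 40 µm, mix equally with 50% iodixanol, layer over 29%, and spin at about 10,000 g for 20 minutes.

4. Wash the pellet in PBS with 1% BSA and inhibitor at 500 g for five minutes, then count with DAPI, because pigment confuses brightfield counts.

If nuclei look ruptured or blebbed, try omitting the IGEPAL and the five-minute wait. Thawing in buffer can free nuclei from fragile digestive tissue, leaving detergent to damage them. Whole worms may still need it, so check for nuclei trapped in fragments.

If the cushion loses too much, use two gentle washes and accept more background. Nuclei should help retain the large, fragile gut cells, but they'll be a minority, so aim for around 10,000 nuclei. For S. mediterranea, a cheap check is qPCR for porcupine and hnf4 against a housekeeping gene, before and after cleanup.

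If you can collect more worms, starve them for a week and remove mucus with a brief wash in neutralised N-acetylcysteine before freezing. With live animals, ACME dissociation is another inexpensive option.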